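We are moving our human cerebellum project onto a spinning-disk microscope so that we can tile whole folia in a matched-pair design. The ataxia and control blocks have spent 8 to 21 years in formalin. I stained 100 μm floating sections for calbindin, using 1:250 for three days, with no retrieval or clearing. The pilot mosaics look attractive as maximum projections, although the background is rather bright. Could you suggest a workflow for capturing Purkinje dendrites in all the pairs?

Mosaics like yours are made by keeping the brightest pixel along each line through the stack, so two stained faces can conceal an empty interior. After years in formalin, three days of primary antibody may label only those faces, possibly because the antibody is depleted or moves slowly through cross-linked tissue. No microscope can recover unlabeled dendrites. Inspect a side view, and if the center is dim, give new sections repeated rounds of fresh antibody.

1. Put the sections in phosphate-buffered saline under a 30-watt ultraviolet lamp for 18–24 hours. This lowers the autofluorescence that obscures fine branches.
2. Permeabilize in 0.3% Triton X-100 for 30 minutes, then add 2% horse serum and block for two hours.
3. Shake in anti-calbindin, still at 1:250 in blocking solution, for 72 hours at 4 °C.
4. Replace it with newly diluted primary for another 72 hours, and then do so once more. These three rounds matter most at 100 μm. For 50 μm sections you would begin with two.
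5. Wash, apply secondary for two hours at room temperature, and repeat with fresh secondary.

Before committing the pairs, spend about eleven days comparing one, two and three rounds on adjacent sections. Include the 21-year block and controls without primary. Keep acquisition settings identical and plot background-subtracted intensity against depth. A central trough points to incomplete penetration, while a continuous fall away from the objective points to optical loss. Adopt the fewest rounds that show normal dendritic morphology evenly throughout. If three fail, try a different calbindin antibody.

This often works without retrieval or clearing, but the evidence is mostly qualitative and strongest at 50 μm, so your pilot is necessary. Sections beyond 100 μm are untested, and it is unknown whether stronger antibody or one equally long soak would do as well.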